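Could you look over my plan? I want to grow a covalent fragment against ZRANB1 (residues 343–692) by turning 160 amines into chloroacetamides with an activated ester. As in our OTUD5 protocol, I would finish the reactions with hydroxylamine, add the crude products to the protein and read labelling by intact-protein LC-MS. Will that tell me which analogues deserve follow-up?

Leave out the hydroxylamine. This ZRANB1 construct loses its MS signal with quenched chloroacetamide libraries, although OTUD5 keeps it. That comes from screening practice, without a controlled comparison, but unquenched screening works and can find real inhibitors.

Incubate 50 µM crude product with 0.5 µM protein for 24 hours at 4 °C, alongside DMSO-only and reagent-only wells. Surviving ester can acylate protein amines, so discard anything that labels more than once, and don't compare your percentages with quenched OTUD5 data. Run all 160 unquenched, then purify and retest those that beat your parent fragment on ZRANB1.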